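When does a control make a measurement worse? I've been reading about cells given extra copies of a scarce transfer RNA. A fluorescent protein, included to correct for DNA delivery, can itself increase, possibly because that RNA reads more codons than expected. Dividing by it shrinks or erases the target gene's response. What I take from this is that division removes only the influences two signals share, and adds any that belong to the control alone.

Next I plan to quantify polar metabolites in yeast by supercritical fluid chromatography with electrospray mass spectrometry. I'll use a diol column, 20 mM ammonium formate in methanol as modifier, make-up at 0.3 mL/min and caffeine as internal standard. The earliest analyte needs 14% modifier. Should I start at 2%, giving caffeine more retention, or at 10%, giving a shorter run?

The first option puts my control in surroundings that no analyte encounters, so disturbances there have nothing to cancel against. Caffeine would be my fluorescent protein, and nearly neat CO2 the unexpected influence on it. Areas in that region can be erratic, probably because the spray pulses, and neither make-up solvent nor tidy retention times rules it out. The cells' control shifts upward, whereas mine would wander both ways, making all the metabolites seem to rise and fall together. And because my trouble lies in the measurement, I may be able to cure it without abandoning the control.

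I'll take 10%, a few points short of what the first analyte needs. That setting has only preliminary backing, so I'll compare six spiked-extract injections at each start, looking at relative standard deviations for caffeine, the analytes and their ratios. The early analytes must remain separated. If caffeine falls into the solvent front, or dividing by it still adds scatter, I'll replace it with a standard that elutes among them.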